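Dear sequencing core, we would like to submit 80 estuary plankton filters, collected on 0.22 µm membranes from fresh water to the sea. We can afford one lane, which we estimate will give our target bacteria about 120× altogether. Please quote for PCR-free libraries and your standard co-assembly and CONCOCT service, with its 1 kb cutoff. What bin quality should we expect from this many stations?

Dear colleagues,

Your design buys breadth by measuring each point lightly. That is a good bargain when the analysis allows for the randomness of small counts. When it relies on an approximation meant for large ones, the added points can blur the groups they were supposed to sharpen.

Each filter would receive about 1.5× per target on average. Our pipeline adds pseudocounts to coverage and fits Gaussian clusters on a log scale, which works poorly near zero. We would therefore suspect more split and contaminated bins than the lane's yield suggests, chiefly among scarcer bacteria. A misplaced contig could make a lineage appear to have a pathway it lacks. Other groups have had mixed outcomes, so we can't put a figure on this for estuary water.

On one lane, CONCOCT may well be more accurate with fewer filters. We suggest provisionally choosing 15 across the salinity range, at about 8× each, with coverage calculated separately for every filter. If organisms confined to single stations matter, send all 80 and request multinomial binning of raw counts, which can turn the extra stations to advantage. Before shipping, please simulate a comparable community at 120× in 5, 10, 20, 40 and 80 portions, run both methods, and choose the pairing with the best precision and recall.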